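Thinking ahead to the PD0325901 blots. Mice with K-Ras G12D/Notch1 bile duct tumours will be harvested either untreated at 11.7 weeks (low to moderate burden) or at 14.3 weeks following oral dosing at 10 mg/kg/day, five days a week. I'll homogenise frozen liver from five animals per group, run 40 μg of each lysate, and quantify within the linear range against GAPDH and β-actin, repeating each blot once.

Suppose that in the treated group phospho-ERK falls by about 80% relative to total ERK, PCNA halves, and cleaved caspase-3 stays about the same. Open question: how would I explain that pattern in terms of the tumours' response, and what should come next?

Your lysates mix tumour with normal liver, so I would first ask whether composition could produce this pattern. Tumour content would need to fall at least fivefold to explain the phospho-ERK drop, assuming similar total ERK, and at least by half to explain PCNA. Your early comparator helps, because untreated tumours would have expanded by 14.3 weeks and pushed both signals upwards. Dilution could contribute, especially to PCNA, but that much tumour loss would itself be a response. Hepatocytes will share in the phospho-ERK fall, whereas they normally contribute little PCNA.

The other concern is timing. Apoptotic cells are cleared quickly, so flat cleaved caspase-3 after 18 days could miss an early wave of death.

The likeliest explanation is that PD0325901 inhibits MEK and reduces tumour proliferation, giving a mainly cytostatic response with no evident increase in apoptosis at harvest. Next, stain sections from the same livers for CK19 with phospho-ERK, Ki-67 and cleaved caspase-3, scoring within tumour cells and measuring tumour area. Harvest at a fixed interval after the last dose, and add a vehicle-matched harvest two or three days into treatment to catch early death. A withdrawal arm would then show whether growth resumes.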